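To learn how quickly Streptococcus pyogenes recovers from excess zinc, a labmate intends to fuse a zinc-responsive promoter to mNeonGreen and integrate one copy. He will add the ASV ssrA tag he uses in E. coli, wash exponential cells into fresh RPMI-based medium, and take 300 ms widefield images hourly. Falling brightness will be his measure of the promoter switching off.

He may have nothing to watch, because ASV makes single-copy mNeonGreen all but invisible in at least one strain of this species. The LDD ending keeps cells visible, and cultures still lose roughly half their fluorescence three hours into a translation block. His stable control must therefore be untagged.

Tracking real shutdown with LDD remains to be demonstrated. He should give spectinomycin-sensitive cells 100 µg/mL spectinomycin for three hours, checking that LDD cells roughly halve yet outshine promoterless cells while untagged cells hardly dim. I would build LDD, run that test, then pilot one zinc washout.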